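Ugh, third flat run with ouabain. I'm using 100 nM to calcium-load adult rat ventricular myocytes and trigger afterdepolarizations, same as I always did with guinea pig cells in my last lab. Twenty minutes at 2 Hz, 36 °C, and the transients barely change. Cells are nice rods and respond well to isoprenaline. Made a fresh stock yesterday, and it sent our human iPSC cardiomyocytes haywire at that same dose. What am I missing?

It's almost certainly the species. The rat α1 sodium pump, which makes up most of the pump in ventricular myocytes, is roughly a thousand times less sensitive to ouabain than the human one, with half-maximal inhibition in the tens of micromolar or above. Guinea pig is also far more sensitive than rat. At 100 nM you're only partly inhibiting the small, high-affinity α2 pool. Your iPSC result clears the stock, and the isoprenaline response shows the cells have room to increase their transients.

On the next run, step through 10, 30 and 100 µM, giving each five to ten minutes at 2 Hz. I'd expect larger transients first, then rising diastolic calcium and spontaneous waves, probably around 50 to 100 µM. Go to 300 µM if they stay quiet, and back off if they hypercontract. Ouabain dissolves in water to about 10 mM with gentle warming, which avoids adding a lot of DMSO from a dilute stock.

To bring out delayed afterdepolarizations, pace at 2 to 3 Hz for 30 seconds, then stop and watch for 20 to 30 seconds, since continuous pacing can hide them. Run the same pause before adding drug, because rat cells often produce some waves anyway. Use 1.8 to 2 mM calcium, and consider lowering potassium from 5.4 to about 4 mM, as external potassium opposes ouabain binding. If you're recording in whole-cell mode, leave out the EGTA or use perforated patch, because calcium buffering suppresses the events and pipette dialysis blunts the sodium rise.

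If you only need afterdepolarizations, 100 nM isoprenaline with about 3.6 mM calcium and the same pause protocol is a good fallback, though it adds PKA effects. If pump inhibition is the point, a brief spell in low or zero potassium does that reversibly, but also shifts the resting potential. Switching to digoxin won't help, as rat α1 resists that too.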